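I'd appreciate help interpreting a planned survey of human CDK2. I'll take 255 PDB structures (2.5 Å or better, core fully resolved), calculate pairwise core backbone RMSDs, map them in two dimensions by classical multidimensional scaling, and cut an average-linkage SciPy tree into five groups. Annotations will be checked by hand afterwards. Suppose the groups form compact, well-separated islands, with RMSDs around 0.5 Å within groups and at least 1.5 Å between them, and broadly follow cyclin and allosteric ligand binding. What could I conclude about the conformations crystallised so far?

A tree cut into five will return five groups even from a continuum, and a two-dimensional map can distort distances, so the first question is whether the methods could have produced your islands. For that to happen, the original RMSDs would have to show little separation, with structures on either side of a boundary about as similar as those within a group. Yours show at least a threefold difference, around 0.5 Å within groups against 1.5 Å or more between them. That gap exists in the distances themselves, independently of the projection.

The scale is also convincing. At 2.5 Å resolution or better, coordinate errors in a well-ordered backbone are roughly a few tenths of an ångström. The spread within groups is therefore about what error and minor adjustments would produce, while the separation between them requires real structural movement. Requiring a fully resolved core means that every comparison uses the same atoms.

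The annotations add independent support because they played no part in the clustering. Their agreement also makes mechanistic sense, since cyclin binding repositions the αC helix and activation segment, and allosteric ligands can displace that helix. Superimposing a central member of each group will show which movements distinguish them.

Because your question concerns what has been crystallised, repeated deposition of similar inhibitor complexes does not undermine the result. Group sizes simply reflect what people chose and managed to crystallise, so they are not solution populations.

You could conclude that the well-resolved CDK2 structures in your survey fall into five distinct, internally similar core conformations, broadly associated with cyclin and allosteric ligand binding, with intermediates scarce or absent in this set. A representative from each group would give a sound, compact summary of those conformations.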